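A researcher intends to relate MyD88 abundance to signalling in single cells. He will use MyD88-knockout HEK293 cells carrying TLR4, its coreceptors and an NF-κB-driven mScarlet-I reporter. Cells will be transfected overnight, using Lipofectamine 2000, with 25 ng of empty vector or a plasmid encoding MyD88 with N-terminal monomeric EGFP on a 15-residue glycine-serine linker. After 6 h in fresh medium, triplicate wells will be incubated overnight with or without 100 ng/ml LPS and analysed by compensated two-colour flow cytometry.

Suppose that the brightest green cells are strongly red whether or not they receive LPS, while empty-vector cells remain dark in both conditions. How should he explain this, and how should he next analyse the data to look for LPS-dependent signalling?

Let's follow what we have added to these cells, starting with the tag. EGFP is bulky and sits beside the death domain, so it could obstruct assembly of the signalling complex. But we have a long flexible linker, and the bright cells activate the reporter, so the fusion evidently engages the downstream kinases. That doesn't yet prove coupling to TLR4, but the TIR domain responsible is at the opposite end, making a complete block unlikely. Nor should monomeric EGFP drive much clustering itself.

Could Lipofectamine, DNA or endotoxin in the plasmid preparation turn on NF-κB? Empty-vector cells stay dark, although without MyD88 they would miss endotoxin. Still, contamination strong enough to saturate the response should light up moderate expressers too, whereas our signal is in the brightest cells. Green spillover would also track expression, but EGFP contributes little to the mScarlet channel, and we would need a gross compensation error to get strong red.

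So we are most likely seeing concentration-driven self-assembly. Above a threshold, MyD88 oligomerizes and recruits IRAKs without needing the receptor, while empty-vector cells stay dark because they lack the adaptor. Next, we gate live single cells, divide them into narrow GFP bins with identical boundaries across conditions, and plot median red fluorescence and the fraction of red cells against GFP, with and without LPS. The unstimulated curve locates the onset of spontaneous signalling. We expect the LPS response in low but detectable GFP cells below that point, with the curves converging at high expression.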